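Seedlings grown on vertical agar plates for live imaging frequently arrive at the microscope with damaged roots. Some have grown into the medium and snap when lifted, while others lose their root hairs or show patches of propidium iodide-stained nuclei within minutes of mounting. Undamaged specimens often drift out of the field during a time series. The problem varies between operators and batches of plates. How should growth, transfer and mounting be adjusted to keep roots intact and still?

The biggest improvement usually comes from never lifting the root on its own. Cut out the agar block carrying the seedling and lower it, root side down, into a coverglass-bottomed chamber with a drop of liquid medium. The block protects the hairs and holds the root still.

Roots usually enter the medium because it is soft or its surface is scratched. Use half-strength MS with 1 to 1.2 percent agar, rising to 1.5 if needed, and standardise agar lot, pH, volume and drying time. Sow without piercing, stand plates nearly upright, and image at four to five days for Arabidopsis.

Early nuclear staining usually means crushing or drying. If you need slides, lift under the cotyledons, transfer immediately into growth medium, and support the coverslip with double-sided tape spacers. Use propidium iodide at about 10 µg/ml briefly, or 1 to 2 µg/ml for time series. To locate the damage, stain a few seedlings undisturbed on the plate. If these are clean, handling is responsible, and if not, suspect the plates or dye.

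For drift, remove excess liquid, cover the chamber and allow fifteen minutes to settle. Healthy tips still advance a few hundred micrometres per hour, so leave room ahead or use tracking. If operators still differ, germinate seedlings directly in the chambers.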